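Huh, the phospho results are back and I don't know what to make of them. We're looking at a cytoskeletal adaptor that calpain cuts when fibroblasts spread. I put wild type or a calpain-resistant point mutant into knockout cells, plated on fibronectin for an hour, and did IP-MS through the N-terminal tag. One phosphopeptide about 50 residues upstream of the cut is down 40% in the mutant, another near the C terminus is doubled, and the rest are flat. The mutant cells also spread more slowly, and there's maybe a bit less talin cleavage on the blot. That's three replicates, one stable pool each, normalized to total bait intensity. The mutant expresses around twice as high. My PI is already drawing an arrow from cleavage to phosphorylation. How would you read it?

I wouldn't draw the arrow yet. My first suspect is the IP: an N-terminal tag loses the C-terminal fragment from cleaved wild type, so that phosphopeptide could double in the mutant with no change in occupancy. Renormalize each phosphopeptide to its unmodified counterpart or neighboring peptides. If unmodified C-terminal peptides also double, that's your explanation.

The upstream drop may survive this, but could reflect slower spreading or doubled expression. Reduced talin cleavage, if real, suggests broader changes in adhesion signaling or calpain activity.

Next, sort or rederive independent pools with matched expression, and compare them in suspension and at 30, 60 and 120 minutes after plating. A difference that persists at equal spread area, and that calpain inhibition reproduces in wild type, would support your PI's model.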